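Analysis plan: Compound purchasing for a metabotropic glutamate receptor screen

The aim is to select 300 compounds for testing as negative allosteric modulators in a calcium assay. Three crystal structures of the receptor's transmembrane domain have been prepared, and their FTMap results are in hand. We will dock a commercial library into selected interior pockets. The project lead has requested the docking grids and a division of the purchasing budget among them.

Purchases depend on which pockets receive grids. We will not demand 16 clusters, since that soluble-protein threshold can eliminate GPCR sites capable of potent binding. A pocket will receive a grid if, in any structure, it ranks in the top three by FTMap, by FTSite, or after its adjacent hot spots are summed. Deep class C pockets can rank lower, so we will extend the limit, to about sixth, if known modulator sites in this family are missed. Lipid sites will be flagged. Counts will guide spending among the remaining candidates, which stay unconfirmed until tested.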